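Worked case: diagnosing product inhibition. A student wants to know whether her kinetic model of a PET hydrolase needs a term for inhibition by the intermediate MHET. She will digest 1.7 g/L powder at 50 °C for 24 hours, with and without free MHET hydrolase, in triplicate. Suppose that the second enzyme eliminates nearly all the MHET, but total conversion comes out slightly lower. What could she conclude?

The design uses an added component as though removing its target were the only thing it did. What such a comparison really measures is relief minus interference. Relief grows as the target would have accumulated, but interference can be present throughout, so an early difference may be negative even where inhibition is real.

Here the added component is a protein sharing a tube with the PET hydrolase and its solid substrate. It may partly mask the hydrolase's cleft, though this is only a structural prediction. If the student reads the lack of improvement as a lack of inhibition, she may drop a term that matters later in the reaction.

She could conclude only that this dose gives no net gain at 24 hours. Free MHET hydrolase can slow depolymerization even at low doses while cleaning up the product, and its advantage may surface only around 48 hours, at an intermediate dose. Because results differ among laboratories, she should establish whether her pair does this, following helper-to-hydrolase ratios from 0 to 1:1, including 1:3, at 12-hour intervals for at least two days.

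Two controls then separate the effects. A catalytically inactive helper should reveal interference without removing any MHET. Spiking helper-free reactions with realistic MHET concentrations tests inhibition directly. She should subtract the spike from the measured products, compare with unspiked reactions, and base the model's inhibition term on that comparison.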